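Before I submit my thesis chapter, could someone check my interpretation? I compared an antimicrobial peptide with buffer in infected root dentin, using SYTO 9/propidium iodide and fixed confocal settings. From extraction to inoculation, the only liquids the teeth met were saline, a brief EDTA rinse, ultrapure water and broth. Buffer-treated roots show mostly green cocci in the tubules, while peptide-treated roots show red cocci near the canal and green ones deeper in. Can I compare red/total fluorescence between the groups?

Yes. A red gradient becomes suspect when dentin has been exposed to sodium hypochlorite, particularly with EDTA, because the damaged matrix can then stain without bacteria and pass for killing. Your teeth never encountered hypochlorite in either preparation or treatment, so that concern does not apply. Calculate red/(red + green) at matched depths and root levels, and compare peptide with buffer, using the tooth as the experimental unit. It is reasonable to read your pattern as bacterial membrane damage that diminishes with distance from the canal.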